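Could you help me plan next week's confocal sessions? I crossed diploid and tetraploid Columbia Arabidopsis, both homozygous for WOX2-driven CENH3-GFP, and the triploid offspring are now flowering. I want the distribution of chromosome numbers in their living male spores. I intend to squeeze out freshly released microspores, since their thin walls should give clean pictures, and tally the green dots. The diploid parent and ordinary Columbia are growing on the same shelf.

Use older buds, and count late uninucleate microspores. Freshly released spores have no WOX2-driven signal yet, but they do have an autofluorescent green dot that resembles a centromere and lasts until the mid-uninucleate stage. You could score one chromosome whatever the true number.

1. Image successive buds from the diploid parent and ordinary Columbia at identical settings. Find where the nontransgenic dot has gone and the reporter dots are distinct. Reports from other laboratories are mixed, so verify this window yourself.
2. At that stage, choose enlarged, vacuolate spores with one decondensed nucleus. Reject cells with doublets, which are entering mitosis, and older pollen, whose nuclei are diffusely labeled or too compact.
3. Collect stacks spanning the entire nucleus, aiming for three replicates of at least 100 spores per genotype. Flag unusually bright dots as probable mergers.
4. Compare the full distributions.

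The diploid should peak at five and your triploids at seven to eight. Merging pulls counts downward, so confirm any apparent chromosome loss with meiosis II spreads and a search for micronuclei in tetrads.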